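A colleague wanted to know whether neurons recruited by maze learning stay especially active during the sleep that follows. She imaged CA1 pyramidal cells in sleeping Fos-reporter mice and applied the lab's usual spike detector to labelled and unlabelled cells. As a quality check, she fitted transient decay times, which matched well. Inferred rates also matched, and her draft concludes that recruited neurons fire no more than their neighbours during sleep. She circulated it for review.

The groups are defined by Fos, which is itself associated with how much fluorescence a spike yields. Induced CA1 pyramidal cells show smaller transients per action potential in slices, with similar kinetics and intrinsic electrophysiology, so the decay check could not have exposed the problem. The common detector probably misses more of their spikes. Her matching rates thus point towards greater firing, or another firing pattern, in labelled cells.

She should record both cell types in current clamp while imaging her own indicator, evoking known numbers of spikes singly and in bursts. The labelled-to-unlabelled ratio of integrated ΔF/F per spike is g. Given near-linear responses, dividing the corresponding ratio of integrated ΔF/F per second during sleep by g estimates relative firing. She should also add noise matching her sleep recordings to the calibration traces and see what fraction of each group's spikes the detector recovers.

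Meanwhile, the draft should say that true firing may be higher in labelled cells. The slice evidence is slim, and distinguishing spike number from pattern during sleep requires electrical recording.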